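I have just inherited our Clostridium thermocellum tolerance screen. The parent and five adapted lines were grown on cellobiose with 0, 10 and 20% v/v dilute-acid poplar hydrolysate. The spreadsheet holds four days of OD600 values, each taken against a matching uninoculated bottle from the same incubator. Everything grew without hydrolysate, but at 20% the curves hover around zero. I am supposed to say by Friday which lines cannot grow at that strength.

I should blank each culture with its own supernatant before calling any line a non-grower. This organism, adapted or not, can lighten poplar hydrolysate enough to read negative against an uninoculated bottle. My zeros could therefore be new cells offset by lost color, or they could really be zeros.

The size of that effect is poorly known. I'll read the sterile 20% medium against water first, since that sets the most that fading could conceal.

Then I'll rerun the doubtful cultures in replicate. From inoculation onward, I'll read each mixed sample against water, spin it, and promptly read the supernatant with the dilution and path length unchanged. The first reading minus the second is my cell OD, and it must rise beyond replicate scatter to count. I can't share one supernatant among lines, because they may fade the medium unequally. Spinning sterile medium too will expose precipitates, and washed-pellet protein will tell me whether the subtraction works here.

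If Friday comes first, I'll report no net OD600 increase over four days, with growth unresolved.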